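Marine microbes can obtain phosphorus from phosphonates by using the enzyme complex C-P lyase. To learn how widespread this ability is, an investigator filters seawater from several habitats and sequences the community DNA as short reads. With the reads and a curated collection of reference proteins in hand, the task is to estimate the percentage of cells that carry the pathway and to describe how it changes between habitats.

The natural first move is to count the catalytic gene, phnJ. Yet even with curated references and tuned cutoffs, one marker can appear roughly ten times as abundant as an obligate partner and show the opposite trend. The likely, though unproven, cause is that short fragments of other proteins also match.

Instead, search separately for at least three required genes, such as phnI, phnJ and phnM, after confirming that they co-occur in reference genomes. For each, divide hits by gene length and by mean copies per carrier. Divide the result by the mean hits per unit length of several universal single-copy genes.

Within a sample, these estimates should agree, allowing for counting error and scatter among the single-copy genes. Compare best-hit taxonomy too, and recalculate using only lineages supported by every subunit. Claim a habitat trend only when all the genes show it.

If disagreement persists, report every estimate and provisionally favor the lower, taxonomically plausible ones, remembering that sparse references can cause undercounting. Even agreement establishes only genetic potential.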